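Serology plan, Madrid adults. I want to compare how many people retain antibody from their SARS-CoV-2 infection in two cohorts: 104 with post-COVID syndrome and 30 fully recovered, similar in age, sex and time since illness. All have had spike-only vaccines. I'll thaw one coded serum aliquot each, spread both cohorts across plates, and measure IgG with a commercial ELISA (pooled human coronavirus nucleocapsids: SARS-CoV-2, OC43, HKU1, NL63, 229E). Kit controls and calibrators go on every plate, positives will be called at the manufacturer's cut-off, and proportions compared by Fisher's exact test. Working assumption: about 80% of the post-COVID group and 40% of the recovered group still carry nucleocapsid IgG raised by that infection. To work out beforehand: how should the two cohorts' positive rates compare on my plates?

I first need to ask what makes a well positive. Spike-only vaccines won't raise nucleocapsid IgG, so vaccination is no problem. But these wells also contain nucleocapsids from four seasonal coronaviruses, which nearly all adults have encountered repeatedly. Those antibodies need no cross-reactivity to give signal, because their own antigens are on the plate.

Could that background cancel because the cohorts are matched and spread across plates? It would be similar in both, but a yes-or-no cut-off loses the difference once background alone exceeds it. If, roughly, 90% of adults test positive from seasonal antibodies, my assumed 80% and 40% become 98% and 94%. That shrinks a 40-point gap to about four points, or around one person in a group of 30. Kit calibrators cannot tell me which antigen was bound.

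I therefore expect both cohorts to be almost entirely positive, with Fisher's test probably showing no difference even if my working assumption is right. To measure retention from SARS-CoV-2 infection, I need an assay using only SARS-CoV-2 nucleocapsid, or one reporting each antigen separately, with specificity checked on pre-pandemic adult sera.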